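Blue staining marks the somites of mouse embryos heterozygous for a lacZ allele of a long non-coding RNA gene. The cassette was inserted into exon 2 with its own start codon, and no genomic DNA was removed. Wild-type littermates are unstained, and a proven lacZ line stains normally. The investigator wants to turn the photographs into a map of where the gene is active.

Blue product requires enzyme, which requires transcription, RNA processing and translation. A knockout phenotype requires only lost function. It follows that a replacement starting in exon 1 can keep its promoter and cause a phenotype without reporting. Hotair's near-complete replacement does so, unlike its exon 2 counterpart. Loss of early regulatory or splicing elements is an untested explanation for that single locus.

Here exon 1 and intron 1 are intact, so that concern drops out. Map the blue regions as usual, confirming them against RNA in stage-matched wild types.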